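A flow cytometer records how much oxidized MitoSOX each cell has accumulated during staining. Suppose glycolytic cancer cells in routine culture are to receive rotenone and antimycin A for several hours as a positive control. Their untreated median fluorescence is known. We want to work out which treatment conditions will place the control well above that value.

As a rough model, let superoxide form at rate P and be cleared with rate constant k. Its steady level is P/k, so at fixed dye loading and staining time,

F ≈ B + cP/k,

where F is fluorescence, B is background and c is a constant.

Respiratory inhibitors are meant to raise P. However, glucose supplies ATP and antioxidant-supporting NADPH, plausibly letting cells hold P/k near baseline. Once respiration is blocked, extra inhibitor adds little. Removing glucose alone weakens that support but leaves electron transport unblocked. A large rise in F may therefore require both changes. This mechanism is untested.

Accordingly, rinse twice with warm PBS and incubate for 4–6 hours in glucose-free DMEM with normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A, also trying 1–10 µM. Stain with 5 µM MitoSOX for 30 minutes without glucose, wash, and measure promptly.

Since laboratories' findings disagree, test the prediction by measuring live-cell median F with neither change, each alone, and both. If it holds, only the last will rise substantially.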